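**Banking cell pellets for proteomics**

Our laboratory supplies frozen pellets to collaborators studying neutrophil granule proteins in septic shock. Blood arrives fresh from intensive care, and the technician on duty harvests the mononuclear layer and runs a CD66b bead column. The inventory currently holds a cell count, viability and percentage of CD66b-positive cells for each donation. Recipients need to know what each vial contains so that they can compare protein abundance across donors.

1. **Reserve cells from before and after the column.** Stain both aliquots with a viability dye and antibodies to CD66b, CD14, CD15, CD11b, CD33 and HLA-DR. Never omit CD14. Monocytic cells from septic donors can carry enough CD66b to bind the column and be scored as pure product, and composition cannot be checked by cytometry after lysis.

2. **Display CD14 against CD66b for live, single cells.** Draw a generous scatter gate, since a tight granulocyte gate hides monocytes that still enter the vial.

3. **Record two percentages per donation.** Count CD66b-high CD14⁻ cells as granulocytic and CD66b-low CD14⁺ cells as monocytic. Take positivity from fluorescence-minus-one tubes, and split low from high where the populations separate. Expect CD15 on the granulocytic group, but do not depend on it, as sepsis can blur that distinction.

4. **Purify further for neutrophil projects.** Sort the CD66b-high CD14⁻ group, or deplete CD14⁺ cells ahead of the column and restain. Otherwise, monocytic proteins will be credited to neutrophils.

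5. **Label what you measured.** Write "PBMC-derived CD66b⁺ cells" followed by both percentages. Mark older stock "may include monocytic and granulocytic cells." The groups resemble granulocytic and, with low HLA-DR, monocytic myeloid-derived suppressor cells, but those names require a T-cell suppression assay. Testing a mixture cannot show which group suppresses.

6. **Send the monocytic fraction, f, with each shipment.** Recipients should see whether their findings persist after adjusting for it. Anyone extracting RNA should also compare VCAN and CSF1R with f. The monocytic RNA share is fr/(fr + 1 − f), where r is RNA yield per monocytic cell relative to a granulocyte and generally exceeds one.

7. **Image doubtful double-positive events.** A monocyte stuck to a neutrophil can mimic one cell. Evidence for co-capture is still sparse, so assume no standard percentage, and check healthy donors, other diseases and gradient pellets separately.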